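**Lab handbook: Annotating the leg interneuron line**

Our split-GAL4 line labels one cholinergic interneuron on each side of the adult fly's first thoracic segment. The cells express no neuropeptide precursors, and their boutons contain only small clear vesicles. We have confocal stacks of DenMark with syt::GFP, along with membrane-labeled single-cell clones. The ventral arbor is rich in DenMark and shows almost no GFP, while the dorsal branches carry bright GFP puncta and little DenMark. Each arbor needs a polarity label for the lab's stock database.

Most people would label the DenMark arbor as input and the syt::GFP branches as output, and that is the right approach here. It becomes unreliable in peptidergic neurons, where syt::GFP can mainly follow dense-core vesicles and overlook a separate pool of clear ones. These cells make no peptide and their boutons hold only clear vesicles. The dorsal puncta therefore show that the reporter detects the relevant pool, and the existing stacks are enough for the annotation.

1. Trace each arbor back to its cell body in the single-cell clones. Branches of the left and right cells may overlap and give the appearance of one mixed branch.
2. Outline the ventral arbor, dorsal branches and primary neurite by their anatomy. Drawing the regions first keeps the brightest signal from deciding their boundaries.
3. Compare each channel across those regions at the same settings, subtracting nearby background. A region should not look empty merely because it was displayed differently.
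4. Score discrete GFP puncta and set aside weak, continuous label along the primary neurite. That label probably represents protein being transported to the terminals.
5. Inspect any apparent red and green overlap in individual optical sections. A projection can superimpose branches that lie at different depths.
6. Check that the arrangement recurs in the other preparations. This guards against damage or uneven mounting in one specimen.
7. Enter the ventral arbor as input and the dorsal branches as output. The markers are well separated, and this cell gives no reason to distrust them.
8. Record the genotype and imaging settings, and state that the assignment rests on fluorescent markers. Later users can then see what was measured and repeat it.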